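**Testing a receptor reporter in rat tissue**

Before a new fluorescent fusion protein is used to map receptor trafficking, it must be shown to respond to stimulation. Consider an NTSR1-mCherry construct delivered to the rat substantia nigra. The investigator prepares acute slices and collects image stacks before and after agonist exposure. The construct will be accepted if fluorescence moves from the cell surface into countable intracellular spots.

Such spots form as activated receptors gather in endosomes, whatever the source of the ligand. Because sectioning probably liberates native neurotensin, part of this movement can occur during conventional recovery. A sound reporter may then look poorly targeted and unresponsive, and be wrongly rejected.

The baseline is therefore protected with a reversible antagonist. Slices spend 30 minutes at 33 °C and then wait at room temperature, with 1 μM SR48692 present until imaging. Each is placed in drug-free ACSF at 31–34 °C, imaged once, and exposed to 10 μM PD149163, a concentration high enough to act despite lingering antagonist. Four further stacks, 15 minutes apart, are compared with the first. Unstimulated and permanently blocked slices should show no increase.

These conditions rest on limited experience in mouse midbrain, so their value in rat should be checked against slices given no pretreatment. They suit a test of responsiveness better than estimates of potency or speed. Nor do they suit every receptor: slicing-induced redistribution of delta opioid receptors calls for silencing electrical activity by ion substitution.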